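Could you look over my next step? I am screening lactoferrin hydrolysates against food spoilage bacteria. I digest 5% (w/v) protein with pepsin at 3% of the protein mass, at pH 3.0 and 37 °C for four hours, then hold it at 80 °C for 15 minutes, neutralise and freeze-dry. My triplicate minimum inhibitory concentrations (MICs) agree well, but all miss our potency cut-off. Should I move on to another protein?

Retest without the heating first. Stopping pepsin at 80 °C can leave a lactoferrin digest roughly twentyfold less antibacterial than stopping it at pH 8.0. Your triplicates cannot expose that loss, because all were heated. The peptide lactoferricin tolerates heat, but a crude digest may owe its activity to other components.

1. Make a fresh digest and divide it. Heat one half as before. Gradually stir 1 M NaOH into the other until it holds at pH 8.0, which inactivates pepsin.
2. Match the final pH and salt, then freeze-dry both without fractionating.
3. Measure MICs as starting protein, using one endpoint. Include undigested lactoferrin and a salt-matched enzyme blank, and check digestion by SDS-PAGE.
4. Divide the heated MIC by the unheated MIC. Four or more across independent digests suggests real loss, while a single twofold step is noise.

Evidence for the size of the loss is narrow, so do not rescale your existing values. Decide whether to move on from the unheated MIC against your own target organisms.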